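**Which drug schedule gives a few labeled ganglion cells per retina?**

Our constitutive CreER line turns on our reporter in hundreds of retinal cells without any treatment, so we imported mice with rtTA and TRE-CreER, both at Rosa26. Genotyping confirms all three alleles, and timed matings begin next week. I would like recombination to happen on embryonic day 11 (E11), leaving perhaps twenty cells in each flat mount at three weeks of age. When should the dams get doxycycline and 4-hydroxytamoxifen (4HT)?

The number of labeled cells in these mice depends on whether the Tet promoter was switched on about a week before recombination. If it sits unused through early development, it can become unresponsive, probably because it is epigenetically silenced. Giving doxycycline just ahead of the injection, or trusting promoter leak, therefore tends to leave empty retinas. A bigger 4HT dose will not help cells that make no CreER.

**Put the dams on doxycycline at E2–E4, even though your trigger is at E11.** After about E5 is generally too late, while exposure from conception permits some recombination without the trigger.

Record each plug date and supply the medicated water on E3, without waiting for signs of pregnancy. Try 1 mg/mL through E12. That concentration has not been optimized, and 0.5–2 mg/mL is a sensible range to explore. On E11, give each dam a single intraperitoneal injection of 4HT, using several dose groups on the same doxycycline schedule. Your reporter needs its own titration because reporter sensitivities can differ a thousandfold.

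Run two controls alongside them. Litters receiving only doxycycline reveal background, which you can reduce with a lower concentration or a start at E4. Litters receiving doxycycline from conception plus 4HT show whether the alleles and detection work.

Sort the flat mounts into blank, sparse (1–50 cells), and denser, then keep the regimen with the most traceable ones. Roughly one in three may be empty even then. Divide the number you need by the usable fraction, so that needing 18 at a fraction of 0.6 means collecting at least 30 from several litters. If everything is empty, audit the start dates before touching the 4HT dose. Look at spacing too, because a cluster may be several recombination events within an early clone that remained inducible.

These dates come from coarse evidence with one driver, and the mechanism is unconfirmed. Adding an E8 start group would check the timing effect in your colony.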